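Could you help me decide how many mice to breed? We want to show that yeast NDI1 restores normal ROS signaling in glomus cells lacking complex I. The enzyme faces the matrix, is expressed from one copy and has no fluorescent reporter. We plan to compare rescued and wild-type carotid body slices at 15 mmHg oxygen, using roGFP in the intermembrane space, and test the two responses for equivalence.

The usual worry with roGFP is stray green fluorescence from the transgene, but yours has no reporter to cause it. What affects your numbers more is that you would judge a substitute enzyme from across the membrane on which it works. A substitute can bring back a familiar signal while generating it somewhere new, and if the product travels, a distant detector cannot tell the two origins apart.

Your probe should oxidize during hypoxia in both groups. Yet matrix ROS falls in wild-type glomus cells and rises in those with NDI1, probably because reduced ubiquinone accumulates and the stalled enzyme leaks electrons. Peroxide may then diffuse out to your probe. With enough mice, you could pass the equivalence test and call signaling normal when the matrix response has reversed.

So size the experiment around the compartment that NDI1 faces. Run a pilot with matrix-targeted roGFP in wild type and knockout, each with and without NDI1. Count wild type with NDI1 as an experimental group, since the rise occurs even with complex I present. Record each cell before, during and after hypoxia, calculate the background-subtracted ratio F400/F484, and subtract baseline from the value just before reoxygenation. Confirm recovery, then check the probe with 0.1 mM hydrogen peroxide. The existing evidence is too thin to borrow an effect size, so set your breeding numbers from the size of those matrix changes and their variation between mice.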